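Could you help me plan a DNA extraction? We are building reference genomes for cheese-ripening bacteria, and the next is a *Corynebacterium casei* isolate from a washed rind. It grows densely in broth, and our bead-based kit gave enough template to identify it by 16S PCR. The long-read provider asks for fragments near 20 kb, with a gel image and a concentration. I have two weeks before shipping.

I would pilot lysis with Zymolyase and mixed detergents. In the related *C. glutamicum*, the envelope resists detergent alone, and physical disruption can reduce DNA to 2–8 kb. Your PCR would succeed on such fragments, so it says little about their suitability for long reads.

Zymolyase is sold for digesting yeast glucan, which corynebacteria lack. However, it also contains protease, and together with detergents it can free roughly 20 kb DNA from *C. glutamicum*. The protease's role has not been established, and I cannot promise that the recipe transfers to your species.

1. Grow two 25 ml cultures to saturation and centrifuge each at 4,000 × g for 5 minutes.
2. Resuspend each pellet in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80 and 1 mg/ml RNase A. Keep every ingredient, since it is unclear which are essential.
3. Add 30 units of Zymolyase 100T (0.3 mg at 100 units/mg) to one tube, leaving the other as a control. Do not substitute purified glucanase.
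4. Heat both at 50°C for 30 minutes, which is intended to encourage protease activity.
5. Move them to 37°C for 3 hours, inverting occasionally. Watch for increasing viscosity.
6. In a fume hood, extract with phenol:chloroform:isoamyl alcohol by inversion. Separate the phases and transfer the aqueous layer with a wide-bore tip.
7. Precipitate with isopropanol, wash with 70% ethanol and let the DNA dissolve without vortexing.
8. Quantify by fluorometry, as there is no established yield to expect, and run a pulsed-field or low-percentage gel.

Ship the sample if it is near 20 kb and meets the provider's quantity and purity requirements. A smear below 10 kb points to shearing or degradation. A thin lysate with little DNA points to poor lysis, so run this pilot early enough to try another approach.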